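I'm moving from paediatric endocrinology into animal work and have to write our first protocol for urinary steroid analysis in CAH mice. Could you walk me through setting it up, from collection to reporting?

Build a GC-MS panel around progesterone metabolites. Adult mouse adrenals lack CYP17, so your familiar 17-hydroxyprogesterone and cortisol markers won't transfer. Mice also hydroxylate steroids extensively, so for 21-hydroxylase deficiency, target tetrahydroprogesterone with three extra hydroxyls (tentatively 6, 11 and 16). Use low tetrahydrocorticosterone as support in females only, since it can be undetectable even in wildtype males.

Collect spontaneous voids on Parafilm at a fixed time, including sex-matched littermates. Pool 200 to 500 µL per mouse, reserve some for enzymatic creatinine, and freeze at −80°C.

Add internal standard, extract on C18, and hydrolyse with glucuronidase/sulfatase (pH 5 acetate, 55°C, three hours). Re-extract, dry, and derivatise with methoxyamine (60°C, one hour), then trimethylsilylimidazole (100°C, overnight). Run full scan on a nonpolar column with calibrators, blanks and pooled QCs. Look for a mutant-enriched peak (calculated m/z 683, 652 and 562), checking its spectrum and retention index because isomers share these ions.

Report creatinine-corrected concentrations by sex, flagging results without standards as tentative and semiquantitative. Pilot a few mutants and wildtypes first, ideally with 24-hour urine, to confirm the marker in your line. If identification stalls, use plasma progesterone and corticosterone by LC-MS/MS.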